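Dear student,

A second test adds little when whatever defeats the first can defeat it too.

Cell biologists follow DNA repair by staining two proteins that mark breaks. In some mutants both stains fade while the DNA stays broken, possibly because signalling fails. The markers belong to one pathway, so it takes a physical measurement of breaks to expose the mistake.

Biochemists test whether a protein binds a sugar by tethering the sugar, and by letting it compete with a known ligand. Both tests miss a separate pocket that accepts only free sugar. Measuring binding directly in solution reveals it.

Each pair of negatives has a common blind spot. Now for your project.

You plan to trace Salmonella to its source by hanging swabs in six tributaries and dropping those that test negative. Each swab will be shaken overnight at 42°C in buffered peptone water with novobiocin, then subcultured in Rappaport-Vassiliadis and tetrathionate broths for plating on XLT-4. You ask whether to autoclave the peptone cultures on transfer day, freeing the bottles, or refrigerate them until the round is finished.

Your verdict would also rest on two tests with one requirement: the cells must grow in a harsh selective liquid. Cells that cannot will vanish from both, as unsignalled breaks vanish from both stains, and you could dismiss the very tributary you are seeking.

Keep the cultures. Both broths can miss surface-water Salmonella that grows when the pre-enrichment is streaked straight onto XLT-4, possibly because water-stressed cells tolerate them poorly. Ideally, streak that plate on transfer day. Otherwise, streak from the refrigerated bottle whenever both broths fail. Incubate at 37°C, read at 24 and 48 hours, and confirm up to three purified suspects by agglutination or PCR. Unlike a physical break assay, this plate cannot be assumed to stand alone, so retain the broths. Accept a confirmed isolate from any route, and write "not detected" only when all three are negative.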